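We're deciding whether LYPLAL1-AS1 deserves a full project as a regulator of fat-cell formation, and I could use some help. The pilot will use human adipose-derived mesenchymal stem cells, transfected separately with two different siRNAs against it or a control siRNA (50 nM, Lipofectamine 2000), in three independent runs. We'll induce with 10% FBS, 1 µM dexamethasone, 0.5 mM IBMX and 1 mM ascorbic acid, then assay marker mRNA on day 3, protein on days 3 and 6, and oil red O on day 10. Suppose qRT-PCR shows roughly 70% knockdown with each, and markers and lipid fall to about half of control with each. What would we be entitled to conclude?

I picture the cell first taking up lipid complexes, enduring some hours of membrane stress and then losing much of this transcript. Control cells get the same treatment, so Lipofectamine alone can't explain the difference. Sequence-specific toxicity could leave a sparser monolayer that differentiates poorly, but both siRNAs would have to do that to a similar degree. Cell loss would also not automatically halve normalised marker levels. I think this is unlikely, and counting nuclei at induction and day 10 would show it.

Next the cell meets dexamethasone and IBMX. Glucocorticoid signalling and raised cAMP engage C/EBPβ and C/EBPδ, followed by PPARγ over the next few days. Without added insulin or a PPARγ agonist, it gets a fairly modest push, and ascorbate fades between feeds. Still, serum supplies some insulin-like activity, and every group shares the medium. That would matter only if the controls barely differentiated, which uninduced wells and visible droplets would readily reveal.

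Is the cell still depleted when I measure it? Probably at day 3, and perhaps less so by day 10. But crowded, differentiating cells dilute siRNA slowly, and day 10 lipid reflects decisions made much earlier. Recovery of the transcript would tend to shrink the difference rather than create it.

I'd conclude that LYPLAL1-AS1 very probably promotes adipogenic differentiation of these cells under this induction, and that it merits the project. Two independent sequences giving roughly 70% knockdown, with concordant falls in mRNA, protein and lipid, make good pilot evidence. I wouldn't yet claim that it is essential, acts in vivo or works through any particular mechanism. I'd begin the project with rescue or an independent knockdown method, additional donors and measurement of neighbouring LYPLAL1.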